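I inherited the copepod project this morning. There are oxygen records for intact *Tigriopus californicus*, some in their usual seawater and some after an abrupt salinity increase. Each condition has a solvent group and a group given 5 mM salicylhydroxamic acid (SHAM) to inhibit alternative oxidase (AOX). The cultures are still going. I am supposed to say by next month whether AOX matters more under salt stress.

Each of these traces comes from everything in a copepod that uses oxygen, including anything the drug sets off. At this dose, SHAM might nearly triple an unstressed animal's uptake, perhaps through peroxide-producing oxidases, although that explanation is untested in animals. Under stress, the rise could disappear or become a fall. Subtracting SHAM from solvent could then hand me a negative AOX share in ordinary seawater and a convincing but false induction in brine.

So I need new runs at both salinities with solvent, SHAM, cyanide (KCN) and the pair. Cyanide alone will not settle it, since it can stimulate too. After a dose pilot, I'll use about ten replicates per group, blank every treatment, and match solvent, pH and duration.

My comparison will be rate(KCN) − rate(KCN + SHAM), with the double-drug rate shown as the residual. I'll call the difference apparent capacity, since it assumes SHAM is specific and cannot tell me everyday flux.

Not every lab sees stimulation, so today I'll plot the existing signed changes. Any real rise rules out percentages.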